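At a glance, a draft bacterial genome with half its transfer RNA genes missing suggests gene loss. My reading says otherwise: those genes sit in repeats too long for short reads, and fall out during assembly at any depth. The general point is that processing can selectively remove a class of sequence.

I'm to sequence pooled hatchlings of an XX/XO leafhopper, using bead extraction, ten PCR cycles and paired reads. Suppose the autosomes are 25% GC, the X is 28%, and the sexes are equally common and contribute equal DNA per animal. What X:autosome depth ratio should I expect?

Chromosome counting gives 0.75, but that assumes unlike sequences pass through my procedure equally well. If one class is depleted, the others gain share. PCR is my counterpart to assembly, with AT-rich fragments in place of repeats. Here those are concentrated on the autosomes, so the ratio could exceed 0.75 and hide males.

The precedent runs the other way. In *Strongyloides ratti*, whose X is about two points lower in GC, amplified females can read near 0.68 and appear mostly male. GC is only the probable cause, and labs report mixed results, so my leafhopper prediction needs testing.

I'll establish the baseline b from replicate known-female libraries, keeping input, polymerase, cycles, platform and filters identical. An even sex ratio should then give 0.75b, and I'll convert any observed ratio R to a male fraction with 2(1 − R/b).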